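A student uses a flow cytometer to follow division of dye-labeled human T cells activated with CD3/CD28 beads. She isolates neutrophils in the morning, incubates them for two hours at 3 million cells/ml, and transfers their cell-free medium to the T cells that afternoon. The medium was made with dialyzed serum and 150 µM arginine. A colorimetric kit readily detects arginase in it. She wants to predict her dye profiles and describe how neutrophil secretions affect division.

She should base her prediction on how long the neutrophils conditioned the medium, and test a series of harvest times before describing their effect.

**Question 1. What should the two-hour medium do to the dye profiles?**

It should shift more cells into the dim, divided peaks than beads in ordinary medium do. Neutrophils give off a small, unidentified stimulatory factor within minutes. Arginase removes arginine slowly, and suppression takes over only after about 48 to 72 hours of conditioning. The kit shows what the enzyme can do under ideal conditions, and enzyme transferred with the medium need not exhaust arginine before the T cells divide.

**Question 2. How can she find where the effect reverses?**

She should harvest after 30 minutes and 24, 48 and 72 hours, at densities from 0.25 to 5 million cells/ml. Every culture needs a partner given 1 mM nor-NOHA at plating to block arginase. Her controls should include unactivated cells, plus activated cells in plain medium, inhibitor alone and arginine-free medium.

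She should measure arginine at harvest and again after T cell culture, remembering that dividing cells also consume it. She then acquires all samples after the same culture period, gates on live T cells, and divides each division index by that of the same donor's activated medium control. The reversal lies where this ratio falls below one without inhibitor. The sparsest cultures may never reach it.

**Question 3. How does she attribute the effects, and how far can she generalize?**

Samples with inhibitor reveal the stimulation available, and the drop in their untreated partners reflects arginase. She should verify that drop with a second inhibitor or 500 to 1,000 µM arginine, expecting division to exceed control. The timings have a narrow evidence base, and the factor might replace a nutrient lost in dialysis, so she should repeat with complete serum. Her conclusions will not automatically cover direct coculture, deliberately activated neutrophils or tumors.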